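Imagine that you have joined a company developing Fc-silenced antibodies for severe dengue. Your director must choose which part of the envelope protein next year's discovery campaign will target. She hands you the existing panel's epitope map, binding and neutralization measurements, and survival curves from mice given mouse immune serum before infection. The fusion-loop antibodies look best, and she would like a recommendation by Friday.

Before recommending an epitope, ask what those antibodies were competing against. Treatment appears to depend partly on outcompeting enhancing antibodies, and mice make a different repertoire from ours. An epitope class can look useless against mouse serum and still protect against human serum. You could spend a year solving the mouse's problem. On Friday, therefore, propose a retest.

Start with convalescent sera from several people, each with one previous infection by a serotype other than your challenge serotype. This choice matters most. Keep the donors separate, and titrate each serum on FcγRIIA-bearing K562 cells to locate peak enhancement.

At that dilution, incubate serum with virus for 30 to 45 minutes. Add candidate in twofold dilutions from 2,000 ng/mL, wait about as long again, and add cells. Read infection by flow cytometry at 48 hours. Now divide the percentage infected with serum and candidate by the percentage with serum alone. Below about 0.5 at 1,000 ng/mL, you provisionally expect protection. Why not use the neutralization and avidity you already have? They help within an epitope class, but you are comparing classes.

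Then pilot each serum in mice, since doses don't carry over. Give serum the day before sublethal challenge and treatment the day after. For every donor, include all candidates, a nonbinding Fc-silenced antibody, and a known protector. Add a nonimmune human serum group. Those last two groups should survive, while the nonbinding group should reach humane endpoints.

Abandon an epitope only on human-serum results, ideally from two donors or more. Mouse serum can provide a harsher ranking test, and virus alone distinguishes little.

Be candid that the evidence is slim. Compare your ratios with survival, recalibrate if needed, and never eliminate on the cutoff alone. Human serum may simply be easier to beat, neither model is validated in patients, and passive transfer resembles infant disease more than secondary infection.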